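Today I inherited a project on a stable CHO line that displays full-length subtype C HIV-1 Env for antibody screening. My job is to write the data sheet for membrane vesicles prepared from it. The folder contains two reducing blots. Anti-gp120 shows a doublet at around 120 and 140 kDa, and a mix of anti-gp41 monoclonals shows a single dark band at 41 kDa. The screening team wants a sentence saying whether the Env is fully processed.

I cannot write "fully processed" from these blots. The dark band proves that the mix sees liberated gp41, but it could still be blind to gp160, which can run as low as 140 kDa. My working label for the top band is probable precursor.

Above all, I need an antibody to the membrane-proximal external region. Subtype C often lacks the 2F5 epitope, so I will check our sequence and consider 4E10, starting at 2 µg/ml. I will load parental CHO vesicles and a matched amount of known gp160 alongside. Even weak specific signal on the top band alone would favor precursor. A blank counts only if that gp160 shows up.

I will also fully deglycosylate denatured, reduced vesicles with PNGase F. Anti-gp120 products at about 60 and 90 kDa would indicate a mixture, while 60 alone would suggest glycoforms. Stronger GNA lectin staining of the top band would add support.

I have little evidence that this detection problem extends to CHO material. Until I have checked, the sheet will say, "Contains cleaved Env and putative uncleaved gp160."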